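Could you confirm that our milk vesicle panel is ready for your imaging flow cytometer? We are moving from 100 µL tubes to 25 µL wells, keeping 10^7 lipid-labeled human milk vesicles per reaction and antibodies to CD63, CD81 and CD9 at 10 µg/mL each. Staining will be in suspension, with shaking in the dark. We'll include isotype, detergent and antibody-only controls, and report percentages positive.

Thanks for the details. One thing changes in the transfer: the liquid shrinks while the amount of sample stays put. Any reaction scaled that way is more crowded and has less reagent per particle, although the stated concentration is identical. Labeling may then drop for some targets only. Your controls detect false positives, so missed vesicles could go unnoticed and leave the milk looking poor in a marker.

Our first suspect would be CD63. On melanoma vesicles, this same reduction can remove about three quarters of the measured CD63 positives without affecting CD81 or CD9, and twice the antibody concentration may not bring them back. Why is unknown, and we can't say whether milk vesicles with your clones will behave alike.

Before booking, split one preparation and stain for each marker in both volumes, at 10 and 20 µg/mL, with 10^7 and 2.5 × 10^6 vesicles. Compare percentages, because intensity can stay flat while they change. Approve the wells for a marker only if more antibody, more volume and fewer vesicles bring no gain. Otherwise, keep 100 µL, or use the lower input in wells if it matches the larger reaction.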